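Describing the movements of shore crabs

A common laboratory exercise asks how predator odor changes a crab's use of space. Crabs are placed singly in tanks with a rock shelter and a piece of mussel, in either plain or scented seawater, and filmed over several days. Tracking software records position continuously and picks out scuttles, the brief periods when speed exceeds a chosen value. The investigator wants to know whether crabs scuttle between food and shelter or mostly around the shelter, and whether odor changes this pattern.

Consider a crab that edges away from the mussel, gathers speed and rushes under the rock. Only the final rush exceeds the threshold. Judged by those frames, the event involves the shelter alone, although the animal has crossed the tank. Another crab might hurry at the start of the same route and be assigned to the food. To recover the journey, include the track on either side of the scuttle before classifying it.

Begin by joining detections that belong to one movement, for example those separated by less than 0.8 s. Take counts, speeds and durations now. Next, cut out the track from 1 s before each onset to 1 s after each offset, and draw the lead-in, scuttle and follow-through in separate colors. Classify both the scuttle and this longer path as shelter, food, both or neither. Note which zone came first if you intend to speak of retreat.

Treat the one-second margin as provisional, since there is no established figure for how many trips are otherwise missed. Align speed traces on the scuttles, find where they return to baseline, and verify the margin on video. Repeat with half and twice that margin. Extra time always offers extra chances to enter a zone, so compare with equally long periods without scuttles, matched for crab, odor period and starting zone. Mark windows that include another scuttle or a disturbance.

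Then fit a multilevel multinomial model to each classification:

log[P(category)/P(neither)] = treatment × day + crab-specific intercept and day slope.

Compare predicted probabilities, as a rare reference category can make coefficients deceptive. Tank and shelter dimensions must match before a difference is attributed to odor. Present both results, because the scuttles locate the fast movement and the longer paths show the routes it belongs to.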